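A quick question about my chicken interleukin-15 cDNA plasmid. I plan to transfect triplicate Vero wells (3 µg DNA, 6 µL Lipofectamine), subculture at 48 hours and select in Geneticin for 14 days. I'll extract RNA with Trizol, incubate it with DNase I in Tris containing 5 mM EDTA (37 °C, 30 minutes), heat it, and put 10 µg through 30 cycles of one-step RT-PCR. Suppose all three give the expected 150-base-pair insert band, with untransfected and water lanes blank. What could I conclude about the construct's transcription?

You couldn't yet conclude that it's transcribed. I'm looking at that DNase step: the enzyme needs magnesium and calcium, and with 5 mM EDTA it will be essentially inactive. Trizol usually leaves some DNA, and your selected cells should carry the construct, so 10 µg of RNA could easily bring enough template for 30 cycles. Since the insert is cDNA, that DNA gives the same 150-base-pair band as the transcript. The untransfected and water lanes contain no construct, so they'd be blank either way.

I'd digest in a magnesium and calcium buffer, add EDTA only before heating, and run each sample without reverse transcriptase too. A band dependent on reverse transcription would show transcription.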